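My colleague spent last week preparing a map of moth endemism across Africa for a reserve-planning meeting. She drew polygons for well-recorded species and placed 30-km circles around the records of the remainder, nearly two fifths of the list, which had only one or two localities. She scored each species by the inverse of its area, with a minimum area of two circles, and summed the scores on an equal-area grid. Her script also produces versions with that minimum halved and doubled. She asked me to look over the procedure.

I told her that the minimum is far too small to keep light-trap sites from appearing as hotspots. A moth caught once probably ranges well beyond its circle, yet her floor of about 5,650 km² gives it 18 times the weight of a species covering 100,000 km². Halving and doubling offers little assurance, because all three maps can share the same false peaks.

I recommended retaining every moth and replacing the score with 1/(area + 60,000 km²), which cuts that ratio to 2.5. She should then map the top 10% of land with constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². The one to keep is the lowest at which lone circles mostly vanish while compact, well-established mountain centers stay visible. That inspection is essential, since 60,000 is an unvalidated starting point and too much damping erases real centers.

For the meeting, I suggested marking the centers that depend on the constant and displaying smoothed record density alongside them, so that planners can see where trapping effort may still be shaping the picture.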